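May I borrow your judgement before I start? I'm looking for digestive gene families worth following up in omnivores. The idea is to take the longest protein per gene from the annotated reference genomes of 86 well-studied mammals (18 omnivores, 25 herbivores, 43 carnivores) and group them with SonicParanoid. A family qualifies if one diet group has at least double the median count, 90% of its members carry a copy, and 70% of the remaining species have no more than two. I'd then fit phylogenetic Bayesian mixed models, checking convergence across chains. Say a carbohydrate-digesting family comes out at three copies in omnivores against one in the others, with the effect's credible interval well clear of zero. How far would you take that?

Uneven annotation deserves consideration, because missed genes and collapsed tandem duplicates lower counts. To create this result, however, it would have to remove about two of every three copies across much of the 68 non-omnivores while sparing omnivores, or systematically add false copies to omnivores. Errors in individual species are likely, but such a large, diet-aligned bias is unlikely among well-studied reference genomes. Taking one protein per gene also prevents richer isoform annotation from inflating counts.

Shared ancestry could make one expansion look like many independent events. The phylogenetic model addresses this, and mammalian omnivory has arisen repeatedly, so an interval well clear of zero is encouraging. Selecting families on the same data will tend to overstate the winning effect, but that matters little when choosing candidates.

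The family is therefore a good follow-up candidate, with higher copy number associated with omnivory after allowing for relatedness. The next steps are to confirm that the copies are intact, distinct loci, use a gene tree to see whether they expanded independently in several omnivore lineages, and examine digestive expression or enzyme activity. The result alone does not establish adaptation or better carbohydrate digestion.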